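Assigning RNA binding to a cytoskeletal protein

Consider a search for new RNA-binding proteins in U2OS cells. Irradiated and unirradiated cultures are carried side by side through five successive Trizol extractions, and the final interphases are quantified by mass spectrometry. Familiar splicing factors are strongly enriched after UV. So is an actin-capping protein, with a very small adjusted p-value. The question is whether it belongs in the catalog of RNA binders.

This comparison cannot decide the matter, because irradiation raises the background too. More uncrosslinked protein is retained when crosslinked complexes are present. Further extractions do not abolish the difference, and further replicates simply reproduce it.

The essential change is to put both populations in one tube. Grow them in heavy and light SILAC media, irradiate one, and combine equal amounts before extraction. Precipitate the complexes with lithium chloride in isopropanol after emulsifying with chloroform, since methanol precipitation also collects free protein.

From the irradiated (CL) and unirradiated (nCL) intensities, calculate the bound-to-free ratio, S/N = (CL − nCL)/(2 × nCL). Even in a pooled sample, threefold enrichment means that just half the recovered protein is bound. Distrust the candidate if it is scarce or its S/N is below 1.

Next, immunoblot equal aliquots of intact material with and without RNase, including unirradiated material and probing nucleolin and β-tubulin as positive and negative controls. Attached RNA slows migration, so accept the capping protein only if RNase intensifies its normal-mass band. An unchanged band leaves the question open for an independent in-cell assay.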